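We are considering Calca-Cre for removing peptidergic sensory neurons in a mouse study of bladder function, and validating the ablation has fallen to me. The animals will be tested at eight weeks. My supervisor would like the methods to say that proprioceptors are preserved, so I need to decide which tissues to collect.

Most people would begin with lumbar parvalbumin counts and a leg muscle. I will collect those, but they speak mainly for the limb. Trpv1-Cre shows the gap: in mice it recombines in some embryonic proprioceptors that serve back muscles and contact the median motor column. Back-type cells are only around a tenth of the proprioceptors at L3-L4, so a loss among them could disappear into ordinary variation.

That pattern belongs to Trpv1-Cre in young pups. Calca-Cre in adults needs its own map, and the same sites are a sensible place to begin. I will breed an Ai14 cross and examine it at eight weeks for labeled parvalbumin neurons in thoracic and lumbar ganglia. I will also look for labeled VGLUT1 boutons on ChAT-positive cells in each motor column.

Should proprioceptors be labeled, my first move will be to compare erector spinae endings, median column boutons and T6-T9 counts between ablated animals and littermates. I won't let a normal thoracic total settle it alone. Back muscle, thoracic ganglia and spinal cord go on the dissection list today.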